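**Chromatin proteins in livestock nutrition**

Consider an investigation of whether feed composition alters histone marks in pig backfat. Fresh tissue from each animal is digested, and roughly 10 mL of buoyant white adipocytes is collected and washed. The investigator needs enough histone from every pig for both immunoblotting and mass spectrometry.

Histone measurements begin with a separation by solubility: acid dissolves these basic proteins while precipitating most others. Nuclei are customarily isolated beforehand to exclude cytoplasm. A white adipocyte, however, is almost entirely oil, so this step probably removes little contaminating protein and may sacrifice over half the histone. **Acidify the whole cells first and remove the fat second.**

Add 0.33 M sulfuric acid to drained cells, taking an equal volume as a provisional ratio, and apply five Dounce strokes immediately. Skim the oil after 10 minutes at 250 × g. Mix the sediment and watery phase together, since both may contain histones, and rotate them in a new tube for 2 hours at 4°C. Centrifuge for an hour at 100,000 × g and 4°C, then precipitate the supernatant with 25% trichloroacetic acid.

The procedure's support is confined to human subcutaneous cells. For pigs, verify recovery by blotting H3 and H2B in equal cell equivalents of whole cells and extract. Where greater purity is required, add chromatography afterwards.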